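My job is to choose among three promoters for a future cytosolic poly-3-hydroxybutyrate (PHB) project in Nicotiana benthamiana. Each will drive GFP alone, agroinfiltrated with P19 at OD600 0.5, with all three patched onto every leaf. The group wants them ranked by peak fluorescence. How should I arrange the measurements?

Leaf-to-leaf variation is the obvious worry, but every leaf carries all three promoters.

I could instead be tempted to fret about sampling once and early, which makes sluggish producers look incapable. That requires a product that trails behind expression. Cytosolic PHB is one: probably because it accumulates slowly, it can be undetectable at days 3–5, and calls for re-infiltration on day 5 and harvest on day 13.

But these leaves will contain no PHB pathway. I am measuring the reporter itself, with no downstream product to wait for, and reporters peak at days 3–5. I'll infiltrate once, image on days 3, 4 and 5 at fixed settings, subtract background, and rank the promoters by their highest readings within each leaf.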